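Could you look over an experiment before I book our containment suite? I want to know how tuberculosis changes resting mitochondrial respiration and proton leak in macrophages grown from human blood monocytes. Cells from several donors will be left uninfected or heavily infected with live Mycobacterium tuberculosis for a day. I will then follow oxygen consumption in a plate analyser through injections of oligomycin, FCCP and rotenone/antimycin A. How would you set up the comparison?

Most people would give every well all three injections and subtract the last reading as non-mitochondrial background. In human macrophages this heavily infected, however, prior FCCP inflates that reading, possibly through an oxidase burst. The subtraction then understates basal respiration and proton leak, and can take both below zero.

Divide each donor's infected and uninfected cells into two matched sets. Give one set your full sequence. In the other, record baseline, inject oligomycin, and follow with rotenone/antimycin A, leaving out FCCP. The final rate in this second set is your background. Keep a separate value for every donor and condition, since heavy infection raises non-mitochondrial oxygen use even without FCCP.

Basal respiration is the baseline rate minus that background. Proton leak is the rate after oligomycin minus the same background. ATP-linked respiration is simply the fall after oligomycin and needs no adjustment.

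Put both sets on your first donor's plate, and base your comparison of basal respiration and leak on the FCCP-free backgrounds.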